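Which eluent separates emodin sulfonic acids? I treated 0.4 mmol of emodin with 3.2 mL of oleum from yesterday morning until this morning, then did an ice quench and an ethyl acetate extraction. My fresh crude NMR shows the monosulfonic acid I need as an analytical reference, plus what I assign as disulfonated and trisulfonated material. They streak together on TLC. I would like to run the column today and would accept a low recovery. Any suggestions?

A column run now would throw away compounds that can become your product by this afternoon. Emodin sulfonation reverses after the quench. You might expect only the most crowded group to leave, stranding you with a disulfonic acid, but ranking the positions cannot tell you where the loss stops. The di- and trisulfonated species both go all the way to one stable monosulfonic acid.

Put the entire crude in acetonitrile/hexane and stir for about three hours at room temperature. Skip any bicarbonate wash or prolonged drying, as residual acid and moisture may do the work. The mechanism is not settled, so monitor your own batch.

Add an internal standard and check the NMR now, after an hour and after three, including each layer and any solid. You want the polysulfonated peaks gone everywhere, the product larger against the standard, and no new emodin.

Then use silica with 10:1 ethyl acetate/ethanol. Look for three aromatic protons and [M−H]⁻ at m/z 349.00, and prove the position by two-dimensional NMR before using it as a reference.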